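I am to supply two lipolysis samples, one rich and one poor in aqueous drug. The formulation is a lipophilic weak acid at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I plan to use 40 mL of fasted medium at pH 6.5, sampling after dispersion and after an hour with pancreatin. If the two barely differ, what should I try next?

My instinct is to digest for longer, but I would be setting off a process and then looking away for an hour. A system that readjusts can erase a large early change in that time. Stem cell screens suffer from this: the strongest differentiation factors act within a day, then their cells are outgrown, so waiting loses the best hits.

Here the readjustment would be drug re-entering the aqueous phase. I could dismiss a suitable formulation because my "poor" sample had already recovered.

I should go earlier. These formulations can peak during dispersion, since fine droplets stay in the supernatant, and bottom out within minutes of digestion, as drug passes temporarily into dense oil and precipitate. I will keep the sample taken just before enzyme and move the other to 5 minutes, inhibiting lipase at once. If the assay does not show a wide gap, I will run a pilot at 2, 5, 10, 15, 30 and 60 minutes.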